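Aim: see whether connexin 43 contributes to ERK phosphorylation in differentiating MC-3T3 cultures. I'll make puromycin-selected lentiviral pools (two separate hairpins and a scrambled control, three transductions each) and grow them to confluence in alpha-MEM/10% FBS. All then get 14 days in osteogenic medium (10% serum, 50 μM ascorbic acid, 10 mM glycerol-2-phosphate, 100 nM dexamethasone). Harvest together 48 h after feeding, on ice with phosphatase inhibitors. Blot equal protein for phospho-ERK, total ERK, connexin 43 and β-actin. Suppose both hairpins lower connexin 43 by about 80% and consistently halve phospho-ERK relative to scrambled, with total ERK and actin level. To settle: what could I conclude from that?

The signal begins as phosphate on ERK in living cells, set by the balance of kinases and phosphatases. Serum, dexamethasone and ascorbate-driven collagen deposition can all shift that balance, so the medium might seem a rival explanation. However, every pool receives the same medium and is harvested at the same interval after feeding. To produce a twofold difference, the medium would have to act differently on cells depleted of connexin 43, which would itself be a contribution of connexin 43. The medium limits the scope of the conclusion without undermining it.

At harvest, ERK could lose its phosphate or remain trapped in the collagen-rich layer. Ice and inhibitors limit the first loss, and simultaneous handling gives it little reason to track both hairpins. At loading, extracted matrix and retained serum protein could dilute the cellular protein. For trapping or dilution to halve the phospho-ERK band, total ERK should fall noticeably too, yet both it and actin are level. Junctional connexin 43 can stay in the pellet after mild detergent lysis, but that would mainly affect the exact knockdown figure.

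The difference might also originate in the making of the pools. Two separate hairpins are unlikely to share an off-target effect of the same size, independent pooled transductions average out integration sites, and the scrambled control experiences the same virus and puromycin.

The result would therefore support the conclusion that connexin 43 contributes to ERK phosphorylation in MC-3T3 cultures after 14 days of osteogenic induction. An approximately 80% knockdown halves the phosphorylated fraction, measured 48 hours after feeding, without changing ERK abundance. Whether this occurs through gap junctions, hemichannels, scaffolding or altered differentiation remains open, but the stated aim would be met.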